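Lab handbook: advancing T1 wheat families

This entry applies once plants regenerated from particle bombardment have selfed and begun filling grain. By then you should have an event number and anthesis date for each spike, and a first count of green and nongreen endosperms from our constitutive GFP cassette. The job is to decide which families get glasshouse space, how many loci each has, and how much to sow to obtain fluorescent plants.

1. Culture embryos from every candidate event, keeping each traceable to its scored endosperm. Excise them 20–25 days after anthesis, or use embryo halves of ripe grains, and germinate for a few days. This step matters most, because glowing endosperm does not guarantee a glowing seedling, even with a constitutive cassette. Families at 3:1 are not exempt.

2. Include nongreen grains. They are needed for unbiased seedling ratios, and occasionally they give a fluorescent embryo.

3. Log each grain as a (both tissues fluoresce), b (only endosperm), c (only embryo) or d (neither). Separate totals can hide mismatches that cancel out.

4. Forecast N × a/(a+b) expressing seedlings from N positive endosperms, using that family's own counts. Losses are concentrated in certain events, and a few produce no expressing seedlings. Use 0.9 × N only as a placeholder before testing.

5. When n positive endosperms give no mismatch, enter 3/n as the approximate 95% upper failure limit. Small samples prove little, since fifteen perfect pairs still permit 20% failure.

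6. Test 1:1, 3:1 and 15:1 in each tissue separately, because the tissues may segregate differently. Chi-square is the sum of (observed − expected)²/expected, and values over 3.84 reject the ratio. "None fits" is a valid entry.

7. Report loci as "expressing loci". Fluorescence misses silent inserts, and a family with several Southern bands can still give 3:1.

8. Give space to several independent events, and select plants on the tissue your experiment uses. Heavier sowing cannot rescue a family whose seedlings are all dark.

9. Test dark seedlings by PCR and rescore the next generation. A dark plant may still carry the transgene, and expression may not persist.

The 0.9 placeholder comes from narrow evidence in emmer with one actin-driven construct. Steps 1–4 give the value for your material.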